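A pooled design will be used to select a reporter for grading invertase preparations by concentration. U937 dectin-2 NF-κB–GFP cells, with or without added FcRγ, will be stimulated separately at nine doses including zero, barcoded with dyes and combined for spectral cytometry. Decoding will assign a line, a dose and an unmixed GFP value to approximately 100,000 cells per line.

A quick ranking by brightness or EC50 would wrongly favor added FcRγ, which improves both while elevating the baseline and sacrificing almost half the dose information.

We will therefore calculate each decoded line's channel capacity. With GFP binned and H = −Σp log₂p, this is the maximum of H(dose) + H(GFP) − H(dose, GFP) across dose probabilities. Estimates from several subsample sizes N will be regressed on 1/N to remove sampling bias. The line with the greater intercept will be used to grade the preparations.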